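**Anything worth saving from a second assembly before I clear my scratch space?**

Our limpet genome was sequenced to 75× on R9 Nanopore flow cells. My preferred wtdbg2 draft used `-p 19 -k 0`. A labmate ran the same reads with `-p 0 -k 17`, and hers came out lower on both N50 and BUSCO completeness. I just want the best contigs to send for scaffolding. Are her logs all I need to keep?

**Accepted answer**

Save her contigs and her full BUSCO table too. An assembly can lose on every summary statistic and still contain pieces yours lacks. Her ordinary seeds probably picked up some overlaps that your homopolymer-compressed seeds missed.

With BUSCO run the same way on each, subtract your set of complete gene identifiers from hers. What remains, divided by the size of the lineage set, is a rough upper bound on the completeness she can contribute. Align her contigs to yours to spot possible joins as well. Delete her draft only if both searches come up empty.

If they don't, combine the drafts in quickmerge. Yours is the query, `-l` should be about her N50, and `-ml 10000` is a reasonable start.

Experience with this is limited, so judge the outcome against both originals and a different assembler, all polished equally. You want more complete genes and longer contigs without bloating or appreciably more duplicates. Follow with polishing, haplotig removal and a short-read k-mer check, and let the Hi-C contacts reveal any bad joins.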